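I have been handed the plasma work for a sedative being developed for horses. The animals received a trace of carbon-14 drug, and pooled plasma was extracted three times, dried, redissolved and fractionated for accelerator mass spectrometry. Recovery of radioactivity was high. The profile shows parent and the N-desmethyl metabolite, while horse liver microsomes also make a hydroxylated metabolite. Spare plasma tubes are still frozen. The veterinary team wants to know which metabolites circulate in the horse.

I should run minimally processed plasma by high-resolution LC-MS before giving them a list. If the microsomal product is an N-hydroxymethyl compound, it could have shed formaldehyde during all that handling and joined the N-desmethyl peak. Its label would still be counted, so recovery would look fine. Reinjecting the old extract alone would only repeat the error.

I will thaw spare tubes spanning the profiled times, precipitate the protein once in the cold, skip drying, and inject promptly beside the full extract. I will search for every known candidate, including parent plus 15.995 Da and parent minus 14.016 Da, and confirm hits by retention time and fragmentation. Then I will compare each metabolite's signal relative to parent between preparations.

If the hydroxylated compound appears only in the quick preparation, I will list it as circulating but unquantified and flag the N-desmethyl figure as a possible sum of both. The precedent for this loss is slim, so I will test conversion myself by spiking microsomal incubate into blank horse plasma and preparing it both ways.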